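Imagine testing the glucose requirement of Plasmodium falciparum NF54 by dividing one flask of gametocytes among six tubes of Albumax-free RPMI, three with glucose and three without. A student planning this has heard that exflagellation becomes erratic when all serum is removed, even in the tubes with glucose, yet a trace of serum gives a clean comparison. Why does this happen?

Serum-free counts are indeed erratic, most plausibly because serum supplies something necessary besides sugar, though its protein could merely shield cells during washing.

The useful trace follows from dilution. Total glucose equals added glucose plus the serum fraction times roughly 5 mM. Thus 10% serum contributes about 500 µM, exceeding the roughly 300 µM that saturates exflagellation. At 0.1%, it contributes about 5 µM, far beneath the half-maximal 100 µM, and exflagellation is full with added glucose and absent without.

Wash and activate all six tubes in 0.1% human serum.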